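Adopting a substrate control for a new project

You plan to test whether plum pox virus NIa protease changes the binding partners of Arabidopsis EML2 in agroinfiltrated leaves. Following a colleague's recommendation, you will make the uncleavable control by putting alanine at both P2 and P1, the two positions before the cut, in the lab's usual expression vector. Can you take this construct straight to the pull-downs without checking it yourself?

Check it first. The long EML2 isoform with both changes, expressed from pBINplus, shows no detectable cutting by turnip mosaic protease, but that resistance cannot be assumed for plum pox protease.

1. Copy that isoform and vector. The P2 change probably matters, but resistance is established only for the complete construct.
2. Build wild type and the P1-only alanine mutant in the same backbone. Changing P1 alone can leave EML2 cleavable in leaves, and matched constructs will show what P2 adds.
3. Tag both ends, because one product may hardly accumulate.
4. Express each construct with active and inactive plum pox protease under your pull-down conditions. This separates NIa cleavage from background breakdown.
5. Confirm that wild type is well cut, or an empty mutant lane will mean little.
6. Inspect the mutants for products of roughly wild-type size that require active protease. Surviving full-length protein does not show resistance.
7. Reject any mutant that gives those products, and begin the pull-downs only with one that gives none.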